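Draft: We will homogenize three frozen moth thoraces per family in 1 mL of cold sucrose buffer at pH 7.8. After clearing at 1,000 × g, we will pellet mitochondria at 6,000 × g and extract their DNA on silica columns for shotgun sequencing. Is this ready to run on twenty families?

Comments: Only sedimentation identifies this pellet, and different things that travel together tend to be counted as the expected one. On gels, similarly, a soluble intermediate of the protein LC3B can run with its lipid-attached form and inflate the apparent product.

Your fellow traveller is nuclear DNA, probably in small or broken nuclei. Much survives 1,000 × g, leaving your pellet no richer in mitochondrial DNA than unfractionated thorax. Revise as follows, spinning for 10 minutes at 4 °C each time.

1. Split some cleared homogenate among 2,000, 4,000, 6,000 and 8,000 × g.
2. Spin each supernatant at 13,000 × g.
3. Assay pellets and reserved homogenate by qPCR for a mitochondrial and a single-copy nuclear gene.
4. Adopt the intermediate force giving the best final ratio with adequate yield, likely 6,000 × g, and sequence only the final pellet.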